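An electrophysiologist would naturally assume that a real proton current must be sizeable and reverse direction at the predicted voltage. Yet monocytic suppressor cells from mouse tumours carry tiny currents, and electrical leak drags their apparent reversal toward zero. The usual acceptance criteria would probably discard many sound recordings.

Likewise, chemists who mark drug binding sites with a light-activated analogue often accept only sites where excess drug prevents marking. With weak, greasy drugs, a real site can fail, possibly because the analogue binds more tightly. Both rules demand something that one class of genuine cases cannot supply.

**Exercise**

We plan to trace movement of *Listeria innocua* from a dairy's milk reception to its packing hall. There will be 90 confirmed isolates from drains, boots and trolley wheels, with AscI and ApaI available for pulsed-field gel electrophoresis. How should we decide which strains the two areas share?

**Solution**

The tempting choice is to compare only isolates with two readable patterns. That is another entry requirement, and if failure is inherited, it removes lineages wholesale. The ApaI pattern corresponds to the reversal voltage or the blocked label: some *L. innocua* clones, including dominant residents, lack it despite good AscI patterns. Shared strains would be undercounted, and the hygiene barrier could look sound when it isn't.

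Keep every isolate with an acceptable AscI pattern, and cluster on those patterns. Repeat each ApaI failure once from a fresh plug, beside a control known to cut with ApaI. If the control works and that plug digests with AscI, record a second failure as "ApaI non-typeable". Compare the areas using pulsotypes that include this status, and sequence representatives of any match resting on AscI alone.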